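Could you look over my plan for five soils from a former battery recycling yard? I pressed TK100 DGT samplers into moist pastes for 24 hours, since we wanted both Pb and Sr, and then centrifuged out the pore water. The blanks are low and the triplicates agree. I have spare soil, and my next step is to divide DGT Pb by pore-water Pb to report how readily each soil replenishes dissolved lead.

Run Chelex samplers on the spare soil under identical conditions, and report R = cDGT/csolution from those. TK100 releases protons as it binds cations, which probably frees sorbed Pb and imitates replenishment. Its R can be roughly three to ten times the Chelex value, with the worst excess expected in weakly buffered soil. Good triplicates cannot reveal this, and no fixed factor corrects it, so label your present values as upper bounds. To check the suspected cause, compare sampler-face and bulk soil pH. Keep TK100 for Sr and isotope ratios.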